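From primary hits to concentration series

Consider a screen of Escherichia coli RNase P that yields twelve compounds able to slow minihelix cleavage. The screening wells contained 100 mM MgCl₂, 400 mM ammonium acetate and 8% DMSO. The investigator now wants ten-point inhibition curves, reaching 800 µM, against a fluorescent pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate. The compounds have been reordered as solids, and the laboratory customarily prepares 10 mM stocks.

Establish how much DMSO the new assay tolerates before dissolving anything. Measure initial rates with the mimic, in its own buffer, at 0, 0.5, 1, 2, 5, 8 and 10% DMSO. A level is acceptable when its rate divided by the solvent-free rate remains near one.

Reusing 8% seems safe because the enzyme is unchanged, but it is likely to slow cleavage substantially. Tolerance can approach 30% for a minihelix in concentrated magnesium and salt while being 2% or less for a more native substrate in a leaner buffer. The separate roles of substrate and buffer are unknown, and the limit may differ between enzymes.

The percentage needed is 100 × highest dose / stock concentration. Here, staying at 2% would take 40 mM stocks. Where that is impractical, dissolve the solids in PEG 200, for which 10% final is a reasonable target, subject to a solubility check and its own titration. Record curves during the linear phase, retain solvent-free wells to expose vehicle effects, and verify inhibition on a denaturing gel.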